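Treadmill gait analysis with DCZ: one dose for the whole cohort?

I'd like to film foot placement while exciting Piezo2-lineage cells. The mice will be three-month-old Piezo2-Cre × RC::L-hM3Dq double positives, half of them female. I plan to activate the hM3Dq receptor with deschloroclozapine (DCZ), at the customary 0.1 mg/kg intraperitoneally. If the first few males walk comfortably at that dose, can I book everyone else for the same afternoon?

Best answer: No, keep those females off that dose. In young adults of your cross, another hM3Dq agonist, clozapine N-oxide (CNO), kills females at the ordinary 1–3 mg/kg intraperitoneal dose and spares males. Comfortable males therefore tell you nothing about female safety.

The harm comes from activating hM3Dq in the Piezo2 lineage, which is exactly what DCZ is meant to do. The figures I'm quoting are for CNO, but you should withhold standard doses of any agonist from double-positive females, whatever you are measuring.

A smaller or spinal dose of CNO is no ready substitute. Females develop labored breathing above about 0.01 mg/kg and also after intrathecal injection, and neither route has an established safe, effective dose.

For females, try restricting the receptor to the limb's sensory neurons, using local Cre-dependent virus in mice carrying only Piezo2-Cre. That needs its own approved pilot in each sex, with a Cre-negative control, breathing monitoring and humane endpoints. Dose singly, starting well below 0.01 mg/kg CNO, step up only while breathing stays normal, and keep only a tolerated, effective dose. For now, check genotypes and book just the males.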